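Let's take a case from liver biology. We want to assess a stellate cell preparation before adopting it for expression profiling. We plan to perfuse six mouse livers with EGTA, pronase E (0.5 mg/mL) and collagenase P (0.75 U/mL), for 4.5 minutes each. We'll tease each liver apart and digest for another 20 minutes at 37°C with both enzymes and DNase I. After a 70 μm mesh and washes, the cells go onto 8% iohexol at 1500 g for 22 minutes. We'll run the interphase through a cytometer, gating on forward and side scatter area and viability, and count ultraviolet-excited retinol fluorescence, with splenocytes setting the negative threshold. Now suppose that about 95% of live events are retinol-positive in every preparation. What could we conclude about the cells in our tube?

Let's follow the retinol. It starts in the lipid droplets of stellate cells, which wrap around sinusoids close to Kupffer cells and endothelium. Pronase destroys most hepatocytes, so they are an unlikely source of much fluorescence, but Kupffer cells survive, and some can remain attached to stellate cells or stick to them during washing.

Where does such a pair go? It passes easily through a 70 μm mesh. A lone macrophage should mostly sink in 8% iohexol, but one attached to a buoyant, lipid-rich partner can ride to the interphase. In the cytometer, the pair gives one live, retinol-positive event. Stellate cells vary widely in scatter, so area gates will not reliably remove it, and splenocytes only tell us what retinol-negative cells look like.

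Now we can size that up. If, for illustration, one positive event in ten were a pair, 100 events would contain about 110 cells, and purity would be roughly 87% while we still read 95%. We don't know the actual fraction, but a few percent is plausible and enough to make abundant macrophage transcripts look like stellate expression. All six preparations would share this bias.

We can therefore conclude that the tube is strongly enriched for retinol-rich stellate cells, but we cannot call it 95% pure, and hidden Kupffer cells are likely. Before profiling, we should add pulse width or height gating, stain for CD45, F4/80 and CD31, and image the double-positive events. We should then sort retinol-positive, marker-negative singlets and compare Clec4f and Adgre1 transcripts before and after sorting.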